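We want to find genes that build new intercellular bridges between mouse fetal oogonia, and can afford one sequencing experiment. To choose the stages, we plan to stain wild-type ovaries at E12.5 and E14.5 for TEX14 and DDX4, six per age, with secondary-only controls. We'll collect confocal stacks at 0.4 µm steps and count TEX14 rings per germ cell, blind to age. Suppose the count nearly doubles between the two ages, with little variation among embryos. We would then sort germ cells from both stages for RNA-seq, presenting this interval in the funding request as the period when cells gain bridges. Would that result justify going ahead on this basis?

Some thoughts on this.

Most people would read twice the rings as twice the bridges. Blinding, six embryos per age and secondary-only controls make the count credible. But could the count double while bridges per cell barely change?

I start with how bridges arise. Each comes from an incomplete division, which adds one cell and one bridge. A cyst of n cells thus has n minus one bridges. Pairs give 0.5 per cell, groups of four give 0.75, and large cysts approach one. A true doubling would need the E12.5 cells to average about pairs or less, followed by large cysts at E14.5. Is that likely? Cysts begin forming around E10.5, so many cells are already connected by E12.5. Fragmentation does leave some singles and pairs, and divisions continue for a while. Some real gain is plausible, but a doubling is demanding.

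What else would raise the count? Existing bridges could become easier to see. TEX14 is recruited as a midbody matures into a stable bridge. A young bridge may be faint, or too small to show a hole in a confocal stack. If it later widens or gathers more TEX14, it gets scored as new. Would the controls catch that? No. Secondary-only staining tests background, not missed bridges. A stage-dependent detection bias would also be very consistent among embryos.

Does this matter for sequencing? Yes. By E14.5, many germ cells have stopped dividing and entered meiosis. The comparison would be dominated by meiotic entry, and genes that build bridges might be more active at the earlier stage.

So I would not go ahead on that result alone. I think there is a substantial risk that it reflects bridge maturation more than new construction. Before committing the sequencing money, count bridges at both ages independently of TEX14, ideally by serial electron microscopy. Claim a period of bridge gain only if that count rises too.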